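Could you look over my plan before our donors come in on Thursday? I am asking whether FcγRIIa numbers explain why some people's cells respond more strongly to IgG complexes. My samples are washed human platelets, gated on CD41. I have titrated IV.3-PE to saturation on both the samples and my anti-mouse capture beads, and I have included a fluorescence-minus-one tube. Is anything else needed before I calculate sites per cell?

An IV.3 count includes whatever the antibody binds, and at saturation that can include FcγRIIb. Cells rich in that receptor, such as basophils, therefore need unlabeled aglycosylated 2B6 in each measurement tube. You are measuring platelets, which lack FcγRIIb, so proceed without it.

Stain as planned, fit log bead capacity against log fluorescence, convert your readings, and subtract the converted background. Report antibody-binding sites per platelet. Reports of the cross-reaction are inconsistent, so if you later study leukocytes, check whether 2B6 removes IV.3 staining from their B cells.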